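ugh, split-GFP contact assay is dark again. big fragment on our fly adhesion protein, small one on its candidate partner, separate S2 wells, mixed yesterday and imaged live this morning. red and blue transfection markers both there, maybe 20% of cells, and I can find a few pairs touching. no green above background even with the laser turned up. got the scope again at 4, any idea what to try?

My first bet is too few lasting contacts. At 20% transfection, only a small fraction of random pairs are red against blue, and S2 cells can touch without adhering. Before 4, resuspend the cells gently, bring them to about 2 to 4 million per ml, and swirl them at roughly 100 rpm at room temperature for two hours, or as long as you have. Transfer with a cut tip onto concanavalin A coated glass and let them settle for 20 minutes. Look for mixed red and blue clumps, compared with each population shaken alone. Those suggest binding even without green, which can take hours to develop, so keep some for tomorrow.

Next is that a fusion isn't reaching the surface, since the markers only prove transfection. Check that both fragments are on the extracellular side, after any signal peptide cleavage site, and that you added copper if these are metallothionein constructs. If you have ectodomain or extracellular tag antibodies, stain unpermeabilised cells today. Many polyclonal GFP antibodies also recognise the big fragment. If either fusion is stuck inside, move the tag.

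Third, the fragments may not reach each other, which would fit good mixed clumps that stay dark. Try a longer flexible linker or reposition the fragments. At the scope, check your settings on any GFP-positive sample and image in saline at about pH 7.2 with calcium, since insect medium is acidic enough to dim GFP.

Whatever you see, cotransfect both constructs into one well today. Green in two days shows that the fragments can complement, though that can happen inside the cell. Run a known trans pair too, such as the CD4-based GRASP constructs. If that works and yours stays dark, fall back on aggregation without the fragments, including cells expressing both proteins in case they need a cis partner. Darkness alone doesn't rule out your candidate.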